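Under the microscope, Arabidopsis mitochondria stained with MitoTracker Red can look oddly elongated beside those carrying a fluorescent protein. The dye possibly changes their membrane voltage or binds nonspecifically. Someone examining only stained plants would take that shape for normal.

In endothelial cells, an antibody used to tag secreted cargo also pins it at its exit sites. Together with an actin inhibitor, this makes granules fuse into one another much more often, and the inhibitor gets all the blame.

Neither label is a passive observer.

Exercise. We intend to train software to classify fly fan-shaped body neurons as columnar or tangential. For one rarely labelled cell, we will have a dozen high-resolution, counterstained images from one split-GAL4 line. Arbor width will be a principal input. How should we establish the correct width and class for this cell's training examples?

Solution. All twelve examples depend on a single label in living tissue, so any effect of that label will pass for a property of the cell. Here the driver replaces the dye or antibody, without necessarily acting like either. If it narrows a tangential arbor, we could teach the software to call that cell columnar.

A split-GAL4 line can apparently truncate the arbors it marks, perhaps through toxicity, so a dozen clear images don't settle normal width. Measure other known types in the line against the same types elsewhere, since shortening in several implicates the line. Next, locate the target with an unrelated driver or in an electron microscopy reconstruction from another genotype, identifying it by soma, tract and other arbors. Assign width and class from that source, and withhold the cell from training until you have it.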